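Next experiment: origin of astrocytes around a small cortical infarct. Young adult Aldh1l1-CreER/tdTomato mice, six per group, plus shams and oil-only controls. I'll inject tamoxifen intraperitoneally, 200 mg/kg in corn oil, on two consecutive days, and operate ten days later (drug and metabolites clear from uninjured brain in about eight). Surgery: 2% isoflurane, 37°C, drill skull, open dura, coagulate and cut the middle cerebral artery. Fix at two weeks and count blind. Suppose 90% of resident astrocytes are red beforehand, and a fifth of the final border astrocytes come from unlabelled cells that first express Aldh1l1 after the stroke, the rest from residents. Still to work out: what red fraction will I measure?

I start with the bookkeeping. Residents supply four fifths of the border, and 90% of them are red. Their daughters inherit the recombined reporter, so proliferation preserves that proportion provided labelled and unlabelled residents behave alike. The newcomers stay unlabelled unless CreER becomes active after they switch on Aldh1l1.

Could enough tamoxifen remain to do that? The dose is high, oil releases it slowly, and ten days is only two beyond the stated clearance time. The stroke also opens the blood-brain barrier, which makes me question a figure from uninjured brain. But tamoxifen and its active metabolites are lipophilic and already enter the brain readily. The barrier isn't holding back a large circulating pool, so by the time brain levels have fallen, blood should have little to deliver through a leak. The newcomers also need time to respond, express Aldh1l1 and accumulate CreER, which probably puts their first opportunity at roughly twelve days or more after dosing. Labelling even a quarter of them would add only five percentage points, and I expect much less.

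I also consider tamoxifen-independent recombination, since sensitive tdTomato reporters can leak and injury may alter driver expression. It would have to affect a sizeable share of newcomers within two weeks to matter. That seems unlikely, and oil-only mice given the same stroke will show it directly.

I therefore expect about 72% of border astrocytes to be red, from 0.8 × 0.9, against about 90% in shams and distant cortex. I would define the denominator with an independent astrocyte stain, such as Sox9 with GFAP, and estimate the newcomer share as one minus the border red fraction divided by the baseline red fraction. Here that gives 1 − 72/90, or 20%. The 28% that are not red comprise 20 points of newcomers and eight points of residents that escaped labelling.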